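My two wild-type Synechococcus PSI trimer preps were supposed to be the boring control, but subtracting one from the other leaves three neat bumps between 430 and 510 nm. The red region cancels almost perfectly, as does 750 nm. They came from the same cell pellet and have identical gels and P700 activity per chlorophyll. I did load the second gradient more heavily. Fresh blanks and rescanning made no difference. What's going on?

Those three bumps are almost certainly carotenoid. With matching red bands, gels and P700 activity, your PSI itself is very probably fine. There are two plausible sources:

1. Most likely, the heavier gradient carried extra carotenoid into the trimer band. Carotenoid in detergent micelles or membrane fragments normally stays higher up, but can smear with overloading, and some can ride loosely on PSI even through two gradients. Neither shows on a protein gel. This predicts more in the second prep. Load less and collect only the center of the band.
2. Less likely, one prep lost some integral β-carotene, particularly if it saw more detergent per chlorophyll. Match that ratio and the solubilization time in future.

Check the sign of the difference, then compare its shape with the spectrum of the orange upper zone, if you kept it. Pigment HPLC can help, since extra zeaxanthin or other xanthophylls suggest carryover. A difference confined to β-carotene is ambiguous, because HPLC counts loose pigment together with PSI's own 22 or so carotenoids per 96 chlorophylls.

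The best test is also the practical fix. Dilute out the sucrose and rerun both in parallel on fresh 10 to 30% gradients with 0.05% DDM at the same light load. An anion exchange wash in 0.03% DDM may help, but can leave loose carotenoid behind. Scale the spectra to equal area over 550 to 750 nm and overlay the differences from before and after. Carryover should disappear while the red region still cancels, whereas lost pigment won't return. If the bumps only shrink, repeat to see whether they level off.

For your real comparisons, keep the load matched and check that carotenoid features survive an extra gradient, since carryover can differ consistently between strains. Treat any remaining wild-type difference as your background variation in this region.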